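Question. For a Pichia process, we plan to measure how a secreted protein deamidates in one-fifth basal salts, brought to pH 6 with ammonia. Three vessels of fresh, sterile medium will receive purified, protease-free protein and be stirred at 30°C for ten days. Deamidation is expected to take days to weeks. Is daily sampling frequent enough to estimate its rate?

Model answer. The medium is stripped down, and an overlooked deficiency can change what cells do. Retinal pigment cells in fuel-free buffer, for example, lose their nitric oxide response to red light. In Pichia cultures, these diluted salts hold little ammonium, and proteolysis, possibly triggered by starvation, can wipe out the product between daily samples. Such cultures need about 5 g/L ammonium chloride from the start.

That failure requires cells, however, and these vessels contain none. Nothing consumes the ammonium or releases proteases. Keep the medium as planned, sample all three vessels at time zero and daily, and fit a rate to each.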